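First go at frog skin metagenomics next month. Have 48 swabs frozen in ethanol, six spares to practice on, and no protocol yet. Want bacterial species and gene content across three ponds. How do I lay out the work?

Use the six spares to find out how much frog DNA you have and whether you can remove it, because that sets the cost and what you can learn. Skin swabs can be mostly host. Plan on trying selective host lysis, since bacteria frozen in ethanol can stay intact enough to keep their DNA. Some frog skin taxa may still be lost, so test it first.

This week, vortex each spare well and halve both swab and ethanol, as cells shed into the liquid. Spin at about 16,000 g for 10 minutes, remove all the ethanol, and process each pellet and briefly dried swab piece together. Resuspend one half in 200 µL PBS for HostZERO, depleting before bead-beating. For the other, use a bead-beating kit such as PowerSoil Pro or ZymoBIOMICS and elute in 50 µL. Check both by high-sensitivity Qubit and 16S qPCR. Make low-input libraries and sequence 1 to 2 million read pairs each. Include a blank per kit, since reagent DNA can mimic gains in real skin residents such as Pseudomonas. Count reads classified as bacterial, because without a close frog genome, many unmapped reads will still be frog. Deplete the main set if the bacterial share rises without much skew or contamination, and otherwise extract total DNA.

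Aim for roughly 5 million bacterial pairs per sample at 2 × 150 bp. That means 10 million total at 50% host, or 50 million at 90%. If that's unaffordable or yields are tiny, run 16S on all 48, accepting mostly genus-level calls, and deep shotgun on four or five per pond.

Extract the main set in four batches of twelve with ponds mixed across them. Give each batch a blank swab in ethanol, ideally from the field supplies, include a mock community, and sequence everything together, even blanks that read zero.

After trimming and host filtering, use Kraken2 with Bracken for taxonomy and screen contaminants against the blanks. Frog bacteria are poorly represented in databases, so co-assemble by pond, annotate with eggNOG-mapper, and map every sample to one merged gene catalogue. With three ponds, you can show that they differ, but not why. Save 10 µL of each extract for chytrid qPCR, since infection could pass for a pond effect. If you deplete, set aside an untreated portion for this first, as chytrid DNA may be removed too.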